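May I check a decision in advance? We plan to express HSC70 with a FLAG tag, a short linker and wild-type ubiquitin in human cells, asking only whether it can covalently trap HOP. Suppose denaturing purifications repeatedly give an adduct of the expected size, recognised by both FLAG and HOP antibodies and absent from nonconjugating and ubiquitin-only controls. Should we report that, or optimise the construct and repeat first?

Your detection tag is one that cells can use to order a protein's breakdown, and tags like that can remove the evidence they collect. With HSC70, wild-type ubiquitin can all but eliminate a partner list, probably because chains on lysine 48 lead to the proteasome. That is why surveys of its partners call for K48R ubiquitin.

Such losses may well occur in your cells, but they mislead when a conclusion rests on amounts or absences. Yours would rest solely on a band being present. Destroying conjugates cannot create a bait-HOP adduct, and a more efficient construct would give the same yes.

If you see that band with those clean controls, report that the fusion can trap HOP. You needn't rebuild it to support that claim.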